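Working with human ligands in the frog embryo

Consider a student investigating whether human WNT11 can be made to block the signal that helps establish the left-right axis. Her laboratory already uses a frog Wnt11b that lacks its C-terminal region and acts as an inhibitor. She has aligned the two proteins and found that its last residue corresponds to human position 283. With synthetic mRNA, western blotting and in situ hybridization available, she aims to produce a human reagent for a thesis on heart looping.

An alignment identifies a region in which to cut, but the final position must be found by experiment. Human WNT11 is a poor inhibitor at 283 residues and a stronger, more abundant one at 271, although the shorter form loses a conserved cysteine. Frog Wnt11b responds to the same shortening by becoming weaker. Thus neither length nor the cysteine provides a transferable rule.

The student begins by constructing a small series in parallel: 283, 271 and, where practical, other nearby lengths. Each should terminate directly after native sequence, as even a short foreign tail can remove most activity. She injects equal quantities of mRNA into the dorsal cells of sibling embryos. Full-length ligand provides the reference for overactivity, and the established frog reagent provides the reference for inhibition.

Two measurements govern her choice. The first is protein abundance, detected through an epitope common to the constructs being compared. Each band is divided by its loading control and expressed as a fraction of the full-length value. Poor accumulation tends to accompany weak activity and probably reflects instability, although a blot does not measure turnover.

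The second is the direction of the phenotype. Normally left-sided, pitx2c becomes mainly bilateral with excess Wnt11 and is more often absent under inhibition. Left, right, bilateral and absent patterns must therefore remain separate categories. Abnormal gastrulation and lowered β-catenin reporter activity cannot make this distinction.

She then takes the candidate combining good accumulation with frequent pitx2c absence and looks for reduced nodal1 in the left-right organizer. Plasmid injection helps preserve this tissue by giving later, weaker expression, and rescue by wild-type ligand adds evidence of specificity. Final group sizes follow from each construct's pilot frequencies, with weaker reagents requiring more embryos.

These principles rest on few endpoints in one ortholog pair. Other Wnts require their own comparison, unless the construct is already validated in the system being used.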